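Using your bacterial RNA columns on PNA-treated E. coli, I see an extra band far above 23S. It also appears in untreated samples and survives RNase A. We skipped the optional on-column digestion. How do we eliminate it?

That band is almost certainly genomic DNA, which co-purifies on silica and resists RNase A. Its presence in untreated samples rules out the PNA.

Include the on-column DNase I digestion next time, typically 15 minutes at room temperature. For existing preps, use about 1 unit of RNase-free DNase I per µg of RNA for 30 minutes at 37°C, then clean up on a fresh column. Avoid heat inactivation, since hot magnesium-containing buffer fragments RNA. Run digested and undigested aliquots side by side to confirm.

If the band persists, repeat the digestion in solution and load fewer cells in future, as overloading increases carryover. For RT-qPCR, include a control without reverse transcriptase, because DNA invisible on a gel can still amplify.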